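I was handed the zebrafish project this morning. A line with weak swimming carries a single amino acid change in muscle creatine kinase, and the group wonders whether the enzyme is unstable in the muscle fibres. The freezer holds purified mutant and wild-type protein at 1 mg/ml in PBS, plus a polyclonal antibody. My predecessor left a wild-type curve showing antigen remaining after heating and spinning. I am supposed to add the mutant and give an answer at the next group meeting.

What would I conclude if the mutant simply matched that curve? I could only say that it behaves normally in PBS. Muscle cytoplasm is thick with macromolecules, which promote self-association, and a weakness might appear only in such company.

So I need four fresh series, with each protein in plain buffer and in crowder. Putting only the mutant in crowder would be useless, since wild type may shift too. Three volumes of 40% Ficoll 70 to one of protein gives me 30%, and the other tubes get buffer instead.

After finding the transitions, I'll heat triplicates together for two hours at 2°C spacing. I'll chill them, dilute to a common low Ficoll level so that pelleting is comparable, spin at 10,000 × g for 20 minutes and run the ELISA.

Each series gets scaled to its own 4°C sample. I'll fit midpoints, take mutant minus wild type in each medium, and put a confidence interval on the Ficoll gap minus the buffer gap. If that is below zero, PBS understated the defect. There is little precedent to lean on, so I would follow up with a Ficoll titration, dextran and sucrose.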